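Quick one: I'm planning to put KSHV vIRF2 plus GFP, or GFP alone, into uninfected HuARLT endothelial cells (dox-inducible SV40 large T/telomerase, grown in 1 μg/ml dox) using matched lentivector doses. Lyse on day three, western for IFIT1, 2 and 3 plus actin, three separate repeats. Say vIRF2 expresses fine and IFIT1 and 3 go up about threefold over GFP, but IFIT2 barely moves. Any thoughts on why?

I'd first ask whether the cells could be producing this by themselves. Large T can alter interferon signalling, and lentiviral transduction can trigger some innate sensing. But both arms have the same immortalizing genes, doxycycline and vector dose. To explain a threefold rise, those influences would have to differ consistently between arms, which seems unlikely on day three with comparable transduction. The background could affect the size of the response, so I'd want primary endothelial cells before generalizing, but it doesn't undermine the comparison in HuARLT.

Next I wonder whether IFIT2 is really flat or just poorly measured. If its band is near background, or overlaps a nonspecific band, a threefold increase could look very small. That is plausible for a weakly expressed protein, although much less so if the band is clean and in the linear range. One lane of interferon-beta-treated cells would show whether the antibody and the cells can report an IFIT2 increase.

Do I need all three to move together anyway? They are neighbouring genes with interferon-responsive elements, but each has its own promoter, and their transcripts and proteins turn over differently. IFIT1 and IFIT3 also bind each other, and IFIT3 can stabilize IFIT1, so their rising together makes sense. IFIT2 could need a stronger stimulus or have peaked before lysis. Nor does vIRF2's reputation as an interferon antagonist exclude it raising particular genes in unstimulated cells.

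I'd read this as a real, modest vIRF2-dependent increase in IFIT1 and IFIT3, with IFIT2 most likely responding more weakly or accumulating less protein. I wouldn't invoke specific IFIT2 repression. To locate the difference, I'd run RT-qPCR for all three on days one to three, alongside that interferon control. Flat IFIT2 RNA would point to weaker induction, while increased RNA with flat protein would point to translation or turnover.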